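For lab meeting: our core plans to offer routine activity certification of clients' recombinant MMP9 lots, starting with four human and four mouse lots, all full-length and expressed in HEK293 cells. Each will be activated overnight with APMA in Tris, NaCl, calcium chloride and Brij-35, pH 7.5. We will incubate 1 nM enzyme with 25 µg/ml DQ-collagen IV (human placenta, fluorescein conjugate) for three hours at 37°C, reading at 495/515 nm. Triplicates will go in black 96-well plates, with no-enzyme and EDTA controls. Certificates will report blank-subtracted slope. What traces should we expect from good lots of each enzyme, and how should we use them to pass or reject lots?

An active lot should give fluorescence that rises approximately linearly and may bend as accessible sites are consumed, while no-enzyme and EDTA wells stay nearly flat. The size of that rise is harder to predict. MMP9 cleaves gelatin readily but native collagen IV poorly, so the signal depends partly on how much of the extracted, labelled substrate is unfolded. At 1 nM enzyme, a good lot could give a shallow trace.

Bleaching and spontaneous dequenching are largely covered by the blank, and Brij-35 limits adsorption. EDTA exposes contaminating proteases that do not need metals. None of these controls, however, establishes what slope a good lot should produce.

That matters because the human and mouse lots differ in more than quality. The orthologues need not cleave human collagen IV at the same rate, and similar gelatinase activity would not guarantee it. They also need not respond equally to APMA. From recollection, mouse MMP9 is commonly activated for a few hours and human for about a day, so overnight treatment could leave one incompletely activated while the other loses activity through autolysis. The shared HEK293 host removes an expression-system difference, but leaves both of these effects intact.

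A low slope could therefore mean a bad lot or a sound enzyme poorly suited to the assay. Comparing four lots within each species would reveal an outlier, but could not explain four uniformly weak traces. Even a species-matched reference helps only if its signal is well above background.

A common slope threshold thus carries a substantial risk of rejecting good lots, and certification should wait for one qualification experiment. A known-active reference of each species should be taken through an activation time course and read on both DQ-collagen IV and DQ-gelatin. Lots can then be judged by initial slope relative to their own species' reference on the same plate, with limits set from between-run variation. If either reference barely cleaves collagen IV, certification should use gelatin and name that substrate.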